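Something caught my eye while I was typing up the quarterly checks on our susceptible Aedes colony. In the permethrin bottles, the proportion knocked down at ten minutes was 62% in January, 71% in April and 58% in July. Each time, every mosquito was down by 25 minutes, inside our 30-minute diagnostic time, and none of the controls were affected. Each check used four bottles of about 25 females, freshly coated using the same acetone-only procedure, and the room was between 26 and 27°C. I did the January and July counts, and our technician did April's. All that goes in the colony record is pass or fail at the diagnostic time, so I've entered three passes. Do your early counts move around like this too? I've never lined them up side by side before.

That much movement is normal for early counts. With about 100 mosquitoes per check, sampling alone gives a 95% margin of roughly nine or ten percentage points, and all three results sit within that of their 64% average.

Ten minutes also falls on the steep part of the knockdown curve, where a slight difference in timing or in judging a wobbly mosquito shifts the count, so April's figure is no reason to think your technician scores differently.

Everything was down by 25 minutes and the controls were unaffected, so three passes is the right record, and I'd carry on as you are.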